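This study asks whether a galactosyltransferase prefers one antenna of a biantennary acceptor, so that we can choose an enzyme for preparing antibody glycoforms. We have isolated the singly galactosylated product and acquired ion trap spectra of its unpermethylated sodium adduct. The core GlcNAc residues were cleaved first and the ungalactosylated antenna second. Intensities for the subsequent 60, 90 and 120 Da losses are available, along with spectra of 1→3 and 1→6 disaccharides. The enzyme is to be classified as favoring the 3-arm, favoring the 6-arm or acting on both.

Classification will use a reference that matches the cleavage order. Although a 1→6 disaccharide gives the three losses at about 5:3.5:1, a 6-arm product gives about 4:6:1 once its 3-arm has been cleaved last. Fitting our data to the disaccharides would credit roughly 30% of the signal to a nonexistent 3-arm product, making a selective enzyme look promiscuous.

We will calculate R, the 90 Da intensity divided by the 60 Da intensity, and then reacquire from the intact product with the core cleaved last.

A preference for the 6-arm will be recorded if R moves from about 1.25–1.75 in the existing data to about 0.5–0.9 in the new data. A preference for the 3-arm will require a 90 Da signal at least five times each other loss. Values above the relevant window but short of that dominance will be flagged as probable action on both arms.

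The windows rest on sparse evidence, so we will first verify them with authentic isomers. They are too broad to exclude a minor product, and we will not claim absolute selectivity.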